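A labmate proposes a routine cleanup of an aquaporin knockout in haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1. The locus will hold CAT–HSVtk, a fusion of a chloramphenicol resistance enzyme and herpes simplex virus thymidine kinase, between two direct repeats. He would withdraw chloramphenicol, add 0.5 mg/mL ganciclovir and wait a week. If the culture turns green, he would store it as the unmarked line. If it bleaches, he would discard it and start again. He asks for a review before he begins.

The repeat design is sound, and withdrawing chloramphenicol is correct. Recombination between the repeats removes the marker from occasional cells, and the drug must then kill all the rest, or nearly so.

The most serious problem is that ganciclovir does not do this in Ha1 carrying CAT–HSVtk. Growth is only slightly slowed, even at 2 mg/mL, so quadrupling his dose would not help. His green culture would consist largely of cells with the marker still in place. The reason for this weak response has not been pinned down.

He should substitute 5-fluoro-2′-deoxyuridine (5-FdU). In this strain, 10 µg/mL kills most cells carrying the fusion within a week and leaves wild type alive. The revised procedure is as follows.

1. Make up chloramphenicol-free MA medium, pH 2.0, containing 10 µg/mL 5-FdU.
2. Put 1 mL in a well of a 24-well plate, and add the knockout to an optical density at 750 nm of 0.2.
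3. Incubate at 42 °C with 2% CO₂ and continuous illumination of 30 µmol photons m⁻² s⁻¹. Do not shake the plate.
4. Hold the culture for about three weeks, which is when marker-free cells grow out.
5. Isolate individual clones from the regrowth.
6. Test each by PCR with primers outside the repeats, using the marked knockout for comparison. Look for the shorter product expected after excision.

His rule for discarding cultures also has to go. When most of the starting cells die, a well can look lifeless while the wanted cells are still too few to see. Throwing it out after a week would lose them.

Finally, growth alone cannot certify the line, because a cell could escape the drug with the cassette still present. He should switch to 5-FdU, wait the three weeks, and store only clones whose marker loss is confirmed by PCR.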